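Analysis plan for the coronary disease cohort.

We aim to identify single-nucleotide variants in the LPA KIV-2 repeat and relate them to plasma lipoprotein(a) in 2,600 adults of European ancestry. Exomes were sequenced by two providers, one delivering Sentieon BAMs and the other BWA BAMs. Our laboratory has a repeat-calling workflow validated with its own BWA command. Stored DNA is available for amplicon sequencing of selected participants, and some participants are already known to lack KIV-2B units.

Initial alignment. Our first priority is to reproduce the validated genome alignment. That step divides reads between KIV-2 and nearly identical neighbors. Subsequent realignment cannot recover excluded reads, and wrongly included reads yield false variants. Even a supposedly equivalent aligner pipeline may cost roughly twenty points of F1, although evidence is thin and does not separate software from settings or reference.

We will inspect both providers' headers. Unless aligner, version, options, and reference all match ours, we will group each complete BAM by read name, convert it to paired FASTQ, and remap everything to the whole genome with our command. A provider will be exempt only if a subset processed both ways gives matching calls.

Extraction. We will use strict repeat boundaries and retain multimapping reads, since including neighboring kringles sharply reduces accuracy.

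Subtype. We will count LPA reads containing a short motif spanning the T allele at position 86 of KIV-3 exon 1. The threshold will be the mean plus two standard deviations of counts in comparably sequenced known noncarriers. Above it, we will extract the whole repeat. Otherwise, we will omit the first-exon region of the KIV-2B unit, the third copy in transcription direction, which attracts foreign reads in noncarriers. This marker is imperfect and established only in Europeans.

Calling. Extracted reads will be realigned to one unit and called down to about 1%, without assigning variants to individual copies.

Validation. Using repeat-specific amplicons as truth in a subset, we will count true positives, false positives, and false negatives and calculate F1 = 2TP/(2TP + FP + FN) by provider and subtype. KIV-2B variants at exon 1 positions 14, 41, and 86 should have similar fractions. Finding them in nearly everyone will prompt a review of read assignment before we test associations with lipoprotein(a).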